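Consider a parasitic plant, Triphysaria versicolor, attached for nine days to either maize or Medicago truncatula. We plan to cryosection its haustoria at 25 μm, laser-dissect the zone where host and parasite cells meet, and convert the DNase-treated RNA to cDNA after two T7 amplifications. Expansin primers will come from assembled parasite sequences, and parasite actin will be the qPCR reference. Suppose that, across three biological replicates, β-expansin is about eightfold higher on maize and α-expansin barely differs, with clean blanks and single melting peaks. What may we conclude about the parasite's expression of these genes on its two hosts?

Relative qPCR was developed on RNA from a single organism, so it assumes that both target and reference come from the cells of interest. A dissected interface contains two species in varying proportions. Normalising to parasite actin corrects for that proportion, provided the primers ignore host cDNA.

Cross-amplification is therefore the first concern, particularly since grasses express many β-expansins. To create an eightfold difference, however, maize template would have to supply about seven-eighths of the signal. Triphysaria and maize are very distant relatives, and their expansins should differ enough to put several mismatches under most primers. A host product would also probably melt differently from the parasite product seen on Medicago. Blanks cannot address this, but a single peak at the same temperature on both hosts makes it unlikely. Actin is more conserved, yet a reference distorted by host signal would shift both expansin ratios together. The flat α-expansin result argues against that, since it would otherwise require a coincidental, compensating change.

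The method also assumes that cDNA represents the starting RNA. Two T7 rounds shorten templates and favour their 3′ ends, but each amplicon is compared with itself in identically processed samples, so most of this bias cancels. What remains is unlikely to produce a consistent eightfold difference in one gene.

The reasonable conclusion is that, at nine days, parasite cells at the interface contain about eightfold more of this β-expansin transcript, relative to actin, on maize than on Medicago, while the α-expansin tested shows little host dependence. Host-only cDNA or amplicon sequencing would confirm specificity cheaply. The result supports host-dependent expression, although it does not distinguish induction by maize from repression by Medicago, or show that the protein acts on grass cell walls.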